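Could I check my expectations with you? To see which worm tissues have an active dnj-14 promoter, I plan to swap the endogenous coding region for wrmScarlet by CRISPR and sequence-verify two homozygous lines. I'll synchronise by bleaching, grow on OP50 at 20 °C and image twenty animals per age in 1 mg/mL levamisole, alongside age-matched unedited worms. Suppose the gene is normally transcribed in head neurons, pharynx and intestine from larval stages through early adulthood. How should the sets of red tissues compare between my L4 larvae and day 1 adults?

I'll start from where fluorescent reporters were established: transparent cells with little background, carrying a reporter that leaves their biology intact. The method assumes that the cells stay normal, that fluorescence follows transcription closely enough, and that the signal exceeds background. I need to see whether these worms meet those conditions.

The first thing I notice is that replacing the coding region makes both homozygous lines dnj-14 nulls. Losing this co-chaperone can impair neuronal maintenance, so could a red tissue disappear? That would require extensive cell loss or promoter shutdown within the roughly one day separating L4 from day 1 adulthood. The neuronal deterioration is mainly a feature of older animals, so I doubt it matters here. The swap could also remove intronic regulatory elements, but I have no particular reason to expect that to affect just one of these adjacent stages.

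Next I think about timing. wrmScarlet takes time to mature and then persists, so adult fluorescence could partly reflect larval transcription. That would mislead me if the promoter switched off at the final moult. Here transcription is assumed to begin earlier and continue into adulthood, so L4 animals have had time to accumulate protein and adults keep making it.

Finally, intestinal granules fluoresce, and that background changes with age. It would have to approach the reporter's brightness to confuse the scoring. In animals this young it should be modest in the red channel, and the age-matched unedited worms measure it directly.

I therefore expect the same set of red tissues in L4 larvae and day 1 adults, in both lines: head neurons, pharynx and intestine. Brightness may differ with growth and reporter accumulation, but I would not expect any of those tissues to be gained or lost. Your plan suits that comparison as it stands.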